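Dear student,

When you leave something out of an experiment, how many things have you removed?

Omit the carrier protein from a reaction with the shortened enzyme HUWE1, and ubiquitin chains stop forming. Yet a carrier incapable of holding ubiquitin can restore them, and nobody knows how. The omission removed a physical presence along with the chemistry.

Omit the glial driver from a fly rescue experiment, and you lose more than expression of the replacement gene. That insertion can itself aggravate the mutant's nerve cord defect, possibly by damaging its host gene. Both controls change two things at once.

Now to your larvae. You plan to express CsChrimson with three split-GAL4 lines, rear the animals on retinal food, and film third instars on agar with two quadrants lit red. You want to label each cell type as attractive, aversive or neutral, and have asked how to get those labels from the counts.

Your animals also receive a package, any part of which might move them. Activation corresponds to the carrier's chemistry, and the transgenes and light to its presence. An attractive package would invent approach, or cancel avoidance much as the driver can cancel rescue.

In adults, empty split-GAL4 controls with the effector can favour red light even when empty GAL4 controls don't, so an even split may conceal avoidance. The cause is unknown, and for larvae this is only a suspicion. Settle it by crossing both empty hemidrivers, ideally at the same insertion sites, to your effector. Run those larvae between the others, on the same food and lighting. Score each plate as (lit − dark)/total, and label each line by its difference from that control, with a confidence interval.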